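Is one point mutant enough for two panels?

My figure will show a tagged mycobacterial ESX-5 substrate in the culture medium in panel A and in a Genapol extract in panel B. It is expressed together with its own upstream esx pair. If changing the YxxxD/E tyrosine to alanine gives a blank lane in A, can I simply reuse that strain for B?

Use an upstream pair deletion for B. In Mycobacterium marinum, a motif mutant can be absent from the medium and still extract with Genapol. Deleting the pair clears both fractions while the protein stays detectable in cells.

Blot cells, TCA-precipitated medium and extract together for the intact and deletion constructs, with GroEL marking lysis and PE_PGRS marking secretion and extraction. The contrast rests on one substrate, so add serial dilutions of your intact sample. When equal cellular signals give an intact extract band and a blank deletion extract, put that comparison in B.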